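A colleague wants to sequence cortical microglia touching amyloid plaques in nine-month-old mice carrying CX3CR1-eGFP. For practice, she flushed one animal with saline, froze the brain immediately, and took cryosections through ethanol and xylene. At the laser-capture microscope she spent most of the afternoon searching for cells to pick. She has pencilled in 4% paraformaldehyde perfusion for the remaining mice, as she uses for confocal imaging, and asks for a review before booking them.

The telling detail is that a brain containing soluble eGFP went directly from saline to freezing, which usually leaves weak fluorescence. Paraformaldehyde would help her see cells, but at the expense of RNA yield and quality. Sucrose alone keeps bright cells recognizable after dehydration and permits an RNA integrity number (RIN) above 8. It is no remedy for her already frozen brain. For the others, the first two steps matter most.

1. Perfuse 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS, omitting all fixative.
2. Refrigerate the brain overnight in 30% sucrose in PBS.
3. Freeze in −40 °C isopentane, and hold at −80 °C for one day to six months.
4. Cut 8-µm sections onto glass at −25 °C, storing them at −80 °C for no more than two days.
5. Transfer directly into 70% ethanol for one minute.
6. Stain plaques for one minute in 0.165% thiazine red in 75% ethanol. Rinse three times, 15 seconds each, in 75% ethanol.
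7. Give one minute each in 95%, 100% and 100% ethanol, then two five-minute xylene baths.
8. Vacuum-dry for at least an hour, and capture within three hours of removal under controlled humidity.
9. Pick cells at 20× with an infrared spot near 7.5 µm, tuning power and pulses per slide. Lyse and freeze after each session.
10. Pool about 400 cells per sample for column extraction and ultra-low-input poly(A) libraries, without crosslink reversal.

Support comes from one laboratory, so she should first inspect a fully dried slide and measure RIN on leftover tissue. Only failure there justifies fixation or rapid immunolabelling.

After sequencing, housekeeping-normalized microglial markers should be roughly tenfold above whole tissue, with neuronal, astrocyte and oligodendrocyte markers depleted and immediate early genes low. She should also check macrophage and monocyte markers and, because neighbouring processes come along, confirm key genes by in situ hybridization.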